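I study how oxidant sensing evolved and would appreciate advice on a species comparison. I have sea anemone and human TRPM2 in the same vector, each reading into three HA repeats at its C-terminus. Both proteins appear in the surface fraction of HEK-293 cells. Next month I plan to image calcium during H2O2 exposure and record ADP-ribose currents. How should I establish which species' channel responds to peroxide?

Most people would compare these plasmids directly, trusting identical tags to cancel out. Here that could reverse your answer. Triple HA leaves human TRPM2 at the surface but almost removes its H2O2 response and greatly weakens its ADP-ribose currents. On the anemone channel, it preserves those currents and creates an H2O2 response that the wild type lacks. The tag probably disturbs NUDT9H, which the human channel needs for gating and the anemone channel appears to use for degrading ADP-ribose.

First, place a stop codon immediately behind the first HA copy in both plasmids, and sequence them. This largely restores human channel function and reduces the artificial anemone response.

Then run each beside its untagged version and mock cells. Measure Fura-2 responses to 10 mM H2O2, and peak current divided by capacitance at 0.2 and 0.6 mm ADP-ribose with matched pipette calcium. Look for gained as well as lost responses, and recheck surface detection. One copy is not proven harmless, so rest your evolutionary conclusion on the untagged channels.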